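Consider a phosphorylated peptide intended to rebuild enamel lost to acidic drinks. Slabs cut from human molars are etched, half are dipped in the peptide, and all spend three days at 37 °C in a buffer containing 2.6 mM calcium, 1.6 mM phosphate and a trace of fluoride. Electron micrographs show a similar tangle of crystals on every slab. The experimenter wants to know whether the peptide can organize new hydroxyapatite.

These slabs cannot settle the question. The buffer is strongly supersaturated, so mineral probably precipitates spontaneously and buries any growth that the peptide directs. Even a capable template can then resemble bare enamel, and trace fluoride does not ensure order. Before rejecting the peptide, incubate fresh coated and uncoated slabs for about six days in a slower-depositing medium, such as artificial saliva, replaced daily. Look in cross-section for aligned crystals continuous with the coated enamel. Because the supporting evidence is narrow, check that uncoated slabs gain little mineral in your medium.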